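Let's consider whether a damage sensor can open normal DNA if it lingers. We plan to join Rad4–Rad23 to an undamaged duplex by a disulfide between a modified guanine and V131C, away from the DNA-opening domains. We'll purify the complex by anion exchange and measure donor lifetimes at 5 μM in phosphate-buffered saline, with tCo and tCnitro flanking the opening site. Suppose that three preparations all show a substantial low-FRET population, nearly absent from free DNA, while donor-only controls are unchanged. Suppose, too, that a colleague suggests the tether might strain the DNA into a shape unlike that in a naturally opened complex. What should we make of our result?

The signal starts with donor-labelled DNA, which can end up crosslinked, free or unpaired. Anion exchange should remove most free duplex and single strands, and any later disulfide cleavage would return DNA towards high FRET. Donors lacking a working acceptor could mimic opening, but they are scarce in the free DNA, and mild coupling and purification are unlikely to create a substantial fraction. Unchanged donor-only lifetimes also argue against the protein altering the donor itself.

Tether strain would have to supply enough energy to untwist or unstack the duplex, roughly several kilocalories per mole. A disulfide linker with rotatable bonds, away from the opening domains, is poorly placed to do that. It could favour a binding register or subtly alter the geometry, but its likeliest effect is to stop Rad4 leaving.

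Purification leaves unreacted DNA behind, so the final amplitude describes tethered complexes and does not measure how often freely diffusing Rad4 opens DNA.

The result supports the conclusion that Rad4, given time at one site, distorts undamaged DNA in a manner consistent with opening. Strain is an unlikely explanation. Lifetimes alone cannot establish nucleotide flipping or structural identity, but comparison with untethered Rad4 on a similarly labelled mismatch would test the resemblance.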